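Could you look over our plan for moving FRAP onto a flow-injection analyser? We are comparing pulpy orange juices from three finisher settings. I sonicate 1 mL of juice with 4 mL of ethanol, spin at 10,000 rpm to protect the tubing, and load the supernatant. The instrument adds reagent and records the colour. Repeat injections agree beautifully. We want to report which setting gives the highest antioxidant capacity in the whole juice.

Your analyser adds reagent after the pulp has gone, so anything reactive left on that pulp goes uncounted. Even after sonication, FRAP can read roughly a tenth to a third low. The loss varies between samples and could change your ranking, however well injections agree.

Evidence across fruits is limited, so check before automating.

1. Resuspend and split extracts from every setting. Clarify one portion as usual and leave the other cloudy.
2. Run the full FRAP reaction on both in tubes, staggering them to equalise reaction times.
3. Pass each reacted mixture through 0.22 μm Nylon 66 and read promptly in a cuvette. Do likewise for standards and reagent blanks.
4. Compare filtered and unfiltered reacted standards for dye binding, include a filtered sample blank without colour reagent, and confirm that two dilutions agree.
5. Calculate the percentage lost as 100 × (1 − precleared result/cloudy result).

If losses are negligible, automate. Otherwise, keep reacting cloudy aliquots in tubes. Should workload force you onto the analyser, spin every extract gently, filter it, and label the results as describing the clarified fraction.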